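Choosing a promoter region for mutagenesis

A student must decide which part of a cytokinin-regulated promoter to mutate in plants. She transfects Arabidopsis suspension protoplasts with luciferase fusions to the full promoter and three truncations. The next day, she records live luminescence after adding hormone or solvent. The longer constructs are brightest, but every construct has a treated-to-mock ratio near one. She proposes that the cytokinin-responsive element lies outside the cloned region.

**1. Why could her conclusion send the mutagenesis to the wrong place?**

She may be discarding a region that contains the element. Overnight expression raises the background B, probably through luciferase accumulation. For a hormone-dependent signal S, the ratio is 1 + S/B, so responsive and unresponsive fragments can both score near one. Induction of a native target, checked by qPCR, would show that the cells themselves were responding.

**2. How should she obtain data suitable for mapping?**

She should transfect early and add luciferin (200 µM) after a six-hour rest. Following one hour of baseline, she should apply trans-zeatin (1 µM) or solvent, each in at least quadruplicate, and monitor for up to 10 hours. Because support for this timing is limited to one cell line, she should first try the full promoter at 4, 6 and 8 hours and overnight.

**3. What would justify choosing a region?**

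The full promoter must first respond clearly. She can then seek a deletion that reduces both the ratio and the difference between integrated treated and mock signals. Lower brightness alone does not locate a hormone-responsive element.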